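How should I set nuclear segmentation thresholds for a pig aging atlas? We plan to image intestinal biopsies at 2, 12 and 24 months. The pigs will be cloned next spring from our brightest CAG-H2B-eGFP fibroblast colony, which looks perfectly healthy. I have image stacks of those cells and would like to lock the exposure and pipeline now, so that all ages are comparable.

Change the reporter before locking anything, or you may lose both later time points. Despite healthy cells and newborns, CAG-H2B-eGFP pigs can develop neurodegeneration requiring euthanasia at three to five months. Overexpression is suspected but unproven. Instead, knock promoterless IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, leaving actin intact. That design can give healthy adults with readily visible nuclei at about half the brightness. Track gait well beyond five months, then keep watching throughout the atlas. Calibrate exposure and thresholds on the new line's frozen intestinal sections, using DAPI as your reference.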